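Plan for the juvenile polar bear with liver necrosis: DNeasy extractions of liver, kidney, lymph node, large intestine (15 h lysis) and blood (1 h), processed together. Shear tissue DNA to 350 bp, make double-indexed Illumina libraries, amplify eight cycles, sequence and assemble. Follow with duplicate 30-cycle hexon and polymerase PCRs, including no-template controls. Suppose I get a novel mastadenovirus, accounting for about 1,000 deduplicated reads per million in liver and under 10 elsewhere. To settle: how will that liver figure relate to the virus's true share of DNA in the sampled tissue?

Adenoviral genomes are double-stranded DNA, so they should extract, shear and ligate much like bear DNA, and the long proteinase K digestion should release them from capsids. There is no viral enrichment step. Eight cycles allow only modest amplification bias, and duplicates are removed. The 30-cycle PCRs are separate confirmation and contribute nothing to the read count.

Could the virus have come from the kits or library reagents? The tissues were processed together, so reagent DNA should appear at broadly similar levels in libraries of similar input. Instead, liver exceeds every other sample by more than 100-fold. Liver also yields abundant DNA, which would swamp a trace contaminant, and a mastadenovirus concentrated in a necrotic liver makes biological sense. Reagent contamination cannot plausibly account for this figure.

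The read fraction should therefore track the mass fraction, allowing for modest GC and library biases. About 1,000 reads per million is a fair estimate of the true share, meaning that roughly 0.1% of the DNA in the sampled piece of liver is viral.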